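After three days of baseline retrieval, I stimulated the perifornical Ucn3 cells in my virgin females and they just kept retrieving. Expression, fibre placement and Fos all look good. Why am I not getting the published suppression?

My best bet is that your three baseline days sensitised them. Pup exposure makes virgin females lastingly more maternal, and even one unstimulated encounter may establish retrieval that Ucn3 stimulation no longer overrides. Look at your baseline latencies: if they fell across days and were short by day three, that fits. Resting these females is unlikely to reset them.

Use a pup-naive cohort, with ChR2 and fluorophore controls both run laser on, off, then on, a day apart. Aim for about fifteen per group, check that none has been housed with a litter as an adult, skip screening for retrievers, and spend the three days habituating them to the cord without pups. Give five-minute tests with two pups aged one to four days, and remove them immediately if attacked. Test the group by session interaction, and don't give up after an unremarkable first session: expect the deficit mainly in the third, as controls improve and stimulated females worsen. The order effect isn't firmly established, so check it with a group that starts laser off if numbers allow.

The second possibility is that the stimulation differs from the published protocol, since Fos doesn't tell you whether the cells fired at the right moment or rate. Match the paper's frequency, pulse width, power at the tip and trigger, and check how much pup exposure its animals had. Try this in your current females first, as it costs only a session, though their experience means another negative won't rule out the settings. Also try starting the light before the pups go in, because retrieval may be harder to interrupt once under way.

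Third, retrieval alone may be hiding a partial effect. Rescore your videos blind for latency, investigation, grooming, crouching and time in the nest, since a female can collect every pup and then neglect them. That needs no new animals, so I'd do it today.

If naive females also show nothing across all three sessions with matched settings, ask the authors about strain background and unwritten procedural details, and try hM3Dq to recruit more of the population than your fibres reach. Keep the present data either way, because resistance after experience could be a finding in itself.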